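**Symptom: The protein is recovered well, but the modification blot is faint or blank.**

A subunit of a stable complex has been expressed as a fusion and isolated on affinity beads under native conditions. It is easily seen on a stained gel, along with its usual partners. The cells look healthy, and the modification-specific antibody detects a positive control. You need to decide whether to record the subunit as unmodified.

**Move the tag to another member of the complex, and examine the target in its untagged form.** An extension at a protein's end can suppress its modification while growth and assembly remain normal. Shrinking the tag is no sure cure. Nor is keeping it far from known sites, since a terminus may be required for modification elsewhere.

**Set up the new preparation.** Select a bait that brings down ample target and migrates apart from it. Wash gently enough to retain the complex, and use the same eluate for staining and blotting. Identify the target band by mass spectrometry or by its loss in a deletion strain.

**Interpret the lanes.** Run the old and new preparations together, and divide each modification signal by the quantity of target present. A higher value for the untagged form points to interference from the tag. If both are blank, try an independent antibody before recording "not detected."

**Allow for the limits.** This advice rests on unquantified blots of one yeast protein, and many proteins may tolerate tags. A partner's tag can also have effects, which you can check with an antibody against the native target.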